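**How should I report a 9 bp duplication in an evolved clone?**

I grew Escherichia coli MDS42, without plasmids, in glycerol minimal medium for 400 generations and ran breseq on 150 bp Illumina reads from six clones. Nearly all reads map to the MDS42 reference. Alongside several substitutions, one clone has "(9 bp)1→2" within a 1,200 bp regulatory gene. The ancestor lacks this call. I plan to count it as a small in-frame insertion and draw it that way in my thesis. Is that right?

Many insertion sequences duplicate a few target bases when they land, and breseq can report just that duplication while omitting the kilobase or so of element between the copies. In a genome with active elements, a 9 bp duplication can therefore be a probable gene interruption, to be settled by reads or flanking PCR.

That requires an element capable of moving, however. You used MDS42, a reduced-genome strain from which the insertion sequences were deleted, and you introduced no plasmid that could supply one. Your ordinary reading is right, and you can report the call like any other small indel.

1. Give its evidence page the same routine look as your other calls, checking for reasonable coverage and support on both strands. In a pure clone, essentially all reads that span the whole site should carry the change.
2. Record the reference accession, coordinates, gene and breseq version. A duplication can be placed at more than one equivalent position, so use a consistent convention.
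3. Count it as one event in the small-insertion category. Its absence from the ancestor supports its having arisen during your experiment.
4. Calculate the new gene length as 1,200 + 9 = 1,209 bp.
5. Translate the altered gene. Nine additional bases preserve the reading frame and add three codons, but check the codon formed at the new junction in case it is a stop.
6. Draw the two copies directly beside each other within a continuous gene. An enlarged inset will help, because nine bases will hardly show at the scale of the whole gene.

Provided there is no new stop, "a 9 bp in-frame tandem duplication adding three amino acids" is a suitable description. Whether those residues affect the regulator or improve growth on glycerol is a separate question, so keep the caption to the structural change.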